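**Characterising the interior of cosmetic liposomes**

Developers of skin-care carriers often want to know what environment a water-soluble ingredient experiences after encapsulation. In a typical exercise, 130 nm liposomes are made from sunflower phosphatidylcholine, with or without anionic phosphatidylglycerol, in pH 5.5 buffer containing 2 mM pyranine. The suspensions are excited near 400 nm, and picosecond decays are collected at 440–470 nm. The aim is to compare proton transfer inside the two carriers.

The usual approach is to measure the suspensions as made and read a rate near 9 ns⁻¹ as evidence of water-like interiors, but that signal comes mostly from unencapsulated dye. Pyranine actually trapped in neutral phosphatidylcholine vesicles may react only half as fast. Inner-leaflet lipid far outnumbers it, so even a hydrophilic dye may associate appreciably.

Gel-filter each formulation and measure without delay. Compare it with unfiltered material and free dye at the same pH and buffer composition. Fit the initial decay, allowing for the instrument response, with an adjustable rate starting at 5 ns⁻¹ and spanning 2–12 ns⁻¹. Handle the slow recombination tail separately. Accept a bulk-like result only after excluding leakage and incomplete filtration.

Each composition needs its own measurement. The starting value comes from sparse evidence in POPC, and anionic lipid should repel pyranine, possibly lessening the slowdown. A difference between carriers may thus reflect where the dye sits. Test this with anisotropy and by changing salt and loading.

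Slowed dye is still an unreliable reporter of the interface, which calls for a lipid-anchored probe.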